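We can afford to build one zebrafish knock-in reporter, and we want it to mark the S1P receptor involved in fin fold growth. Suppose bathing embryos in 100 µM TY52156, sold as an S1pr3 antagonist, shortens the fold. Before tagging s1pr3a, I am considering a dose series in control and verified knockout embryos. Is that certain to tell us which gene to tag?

Going straight to s1pr3a could tag the wrong gene. At that dose, TY52156 rescues S1pr1 overexpression in embryos but not S1pr3a overexpression, and its effect on S1pr3b is unestablished.

No, the check isn't certain to settle it, but do it. Run vehicle and 1, 10, 30 and 100 µM in controls and knockouts, starting with s1pr1. Extra drug effects in knockouts suggest other targets or incomplete editing. In that case, recheck the editing and test which receptors' overexpression phenotypes the drug rescues. Build the reporter once the drug mimics a knockout and adds nothing to it.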